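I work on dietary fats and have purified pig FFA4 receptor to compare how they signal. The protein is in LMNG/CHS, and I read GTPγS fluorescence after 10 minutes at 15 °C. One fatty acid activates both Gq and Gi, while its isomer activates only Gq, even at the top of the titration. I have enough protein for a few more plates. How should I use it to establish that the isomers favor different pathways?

Spend that protein on a bicelle experiment. The isomer may fail to activate Gi only because the receptor sits in a micelle. This can happen despite CHS and despite a normal Gq response, so another detergent plate would leave the question open.

Put most of the batch into 12% DMPC:CHAPSO bicelles at 2.8:1, saving a little for a parallel detergent run. Test each G protein with vehicle, each fatty acid, and the pair. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, keeping your time and temperature provided the receptor is stable. Titrate again, since fatty acids partition into lipid. Then use Dunnett's test to compare each treatment with vehicle in the same medium.

If the isomer now activates Gi, report that the missing response depended on the environment. If it still fails while the other fatty acid works, test both pathways in cells expressing full-length receptor. Agreement there would support ligand-directed selectivity. Little is known about how often lipid restores a response, so your original interpretation may yet hold.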